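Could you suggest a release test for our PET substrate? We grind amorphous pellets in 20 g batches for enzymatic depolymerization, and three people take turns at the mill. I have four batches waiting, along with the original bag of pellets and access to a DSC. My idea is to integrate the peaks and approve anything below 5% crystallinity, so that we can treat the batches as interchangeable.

That cutoff could approve a batch that has become much harder to digest. Milling can change readily hydrolyzed mobile amorphous PET (MAF) into resistant rigid amorphous PET (RAF), and your peak integrals count both as noncrystalline. To separate them, measure how far the heat capacity jumps at the glass transition. That jump comes from MAF alone.

Start by having all three operators pre-freeze their pellets in liquid nitrogen and keep the charge cold, because heat from friction probably drives the change. Reserve part of the bag as your unground standard.

Let the standard and each powder dry at room temperature, then weigh three pans of 5–10 mg apiece. After a heat-capacity calibration, ramp from 0 to 300 °C at 10 °C/min. Work from the initial ramp, since a damaged powder loses its history once melted.

On each trace, draw baselines before and after the glass transition, clear of the relaxation and cold-crystallization peaks, and carry them to the midpoint. Their distance apart in W/g, divided by 0.167 K/s, is ΔCp. Where no clean baseline exists, switch to a modulated scan and read its reversing signal.

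Your melting and cold-crystallization integrals give crystallinity, Xc = (ΔHm − |ΔHcc|)/(140 J/g). Add two columns beside it, MAF = ΔCp/(0.405 J/(g·K)) and RAF = 1 − Xc − MAF.

Release a batch only when all three columns match the standard. Fail any whose MAF has dropped and RAF has climbed by more than your uncertainty, even at zero crystallinity. Try windows of three percentage points for Xc and five for MAF and RAF, revising them as you learn your repeatability.

These windows are untested, and DSC averages over the whole grain while enzymes work at its surface. Before relying on them, deliberately mill one batch without cooling, hydrolyze it alongside pre-frozen powder of the same sieve fraction, and check that yield follows MAF.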